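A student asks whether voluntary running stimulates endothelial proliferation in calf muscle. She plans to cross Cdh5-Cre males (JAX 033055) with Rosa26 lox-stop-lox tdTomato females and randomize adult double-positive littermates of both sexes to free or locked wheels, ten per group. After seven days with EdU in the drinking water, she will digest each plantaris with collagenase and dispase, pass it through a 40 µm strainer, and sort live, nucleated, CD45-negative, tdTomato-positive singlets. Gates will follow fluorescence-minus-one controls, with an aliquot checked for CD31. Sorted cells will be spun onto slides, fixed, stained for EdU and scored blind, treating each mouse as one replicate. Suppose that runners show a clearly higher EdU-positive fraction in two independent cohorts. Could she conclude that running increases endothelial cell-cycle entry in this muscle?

The first thing to establish is whether the sorted cells are equally endothelial in both groups. Constitutive Cdh5-Cre also marks many blood cells, because they descend from embryonic endothelium, and running could draw recently divided leukocytes into muscle. Sorting on tdTomato alone would therefore be risky. Here, however, the CD45 gate removes leukocytes, requiring a nucleus removes platelets and mature red cells, and the CD31 aliquot checks what remains. Singlet gating also limits contamination by attached pericytes or other dividing neighbours.

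Label delivery deserves thought because runners may drink more and so take in more EdU. That would matter most if she measured brightness or used a brief, marginal pulse. She is instead scoring nuclei as positive or negative after a week of exposure, and each S phase lasts long enough to span several drinking bouts. Extra intake might lift a few faint nuclei over the threshold, but it is an unlikely explanation for a large difference.

Exercised muscle might also digest differently, and the strainer will discard undigested vessel fragments. Because her outcome is a fraction of recovered endothelial cells, a change in total yield does not itself bias it. Recovery would have to favour labelled cells much more in one group, and a week of running gives little reason to expect that. Locked wheels match the cage environment, and staining after sorting means that damage to tdTomato by the click reaction cannot affect the gates.

Finally, EdU records DNA synthesis, and labelled cells pass it to their daughters. The fraction is therefore not an exact rate of entry, nor proof of new capillaries, but she is claiming neither. Repair synthesis is normally too slight to resemble replication.

I would go ahead as planned. Given a clearly higher fraction in both cohorts, I am fairly confident that the remaining risks are small, and she could conclude that running increases endothelial cell-cycle entry in the plantaris over those seven days.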